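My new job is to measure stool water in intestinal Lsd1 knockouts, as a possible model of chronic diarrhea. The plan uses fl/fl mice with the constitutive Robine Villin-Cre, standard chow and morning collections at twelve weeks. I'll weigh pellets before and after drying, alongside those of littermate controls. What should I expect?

Stool reflects the whole lining, while deletion happens cell by cell. Any cells left working can cover for the rest. And genetic tools do miss cells: in freshly injured hearts, a fibroblast reporter overlooks most activated cells, probably through delay.

Here, undeleted crypts could supply enough absorptive epithelium to keep stool normal. I may see little difference and discard a useful model.

Villin-Cre lines aren't equivalent. Ours can leave 10-40% of the epithelium LSD1-positive in healthy mice, whereas JAX 021504 deletes fully, with poor growth and diarrhea. Compensation is inferred and other labs' findings are mixed, so I'll check. I'll order JAX 021504, stain all four gut segments from several knockouts, and breed the cohort only if LSD1-positive crypts are close to zero.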